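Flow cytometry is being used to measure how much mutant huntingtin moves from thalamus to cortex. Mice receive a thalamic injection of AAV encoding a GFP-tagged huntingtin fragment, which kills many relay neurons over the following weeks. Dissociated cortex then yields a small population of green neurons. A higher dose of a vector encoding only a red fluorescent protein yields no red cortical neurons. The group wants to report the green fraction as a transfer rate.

Add mice that receive the red vector together with the damaging huntingtin dose, and sort their cortical neurons before reporting any rate. Match them to red-only mice for total particles, capsid, promoter and harvest day.

The reason lies in how a green event arises. Vector can be transported into thalamic terminals. When those terminals collapse, it may reach cortical neurons, which then synthesize the fusion protein. The cytometer scores these cells just as it scores cells that imported protein, so this leading explanation could account for the whole gate. Red-only mice lack the collapse, and raising their dose does not supply it. Their empty gate is expected under either explanation and favors neither.

Co-injection supplies the missing condition. Red neurons found only after degeneration point to nonspecific spread, whereas green without red, given sensitive detection, strengthens the case for huntingtin transfer.

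Vector escape has only been inferred indirectly, so test sorted cells, freed of axonal debris, for vector genomes, and probe cortical sections for transgene RNA. Protein with neither supports import.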